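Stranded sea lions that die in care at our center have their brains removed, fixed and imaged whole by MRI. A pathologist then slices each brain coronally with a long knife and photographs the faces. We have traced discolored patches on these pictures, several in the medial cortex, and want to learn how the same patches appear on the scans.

The natural first attempt is to fit one smooth depth surface, z = f(x, y). Consider how the face arose, though. If the hemispheres slide lengthwise by a and b while the fissure opens, the blade exposes depth f + a on the left and f + b on the right. A smooth function smears the difference, a − b, across the medial cortex.

Within either hemisphere there is no jump. It follows that you should solve two registrations, each restricted by that hemisphere's 3D MRI mask. Take each through rigid, affine and sparse in-plane stages. Remaining depth error will have masqueraded as sideways distortion, so conclude by solving for every control point's x, y and z shifts together. Let z exceed 3 mm. Human tissue can require about double that, and your species' range needs checking.

Connected tissue requires a continuous map, giving T = wT_left + (1 − w)T_right, where w declines gradually from one to zero through the midline. Sliding is a presumed cause and the benefit is judged by eye, so test unused landmarks before transferring your tracings.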